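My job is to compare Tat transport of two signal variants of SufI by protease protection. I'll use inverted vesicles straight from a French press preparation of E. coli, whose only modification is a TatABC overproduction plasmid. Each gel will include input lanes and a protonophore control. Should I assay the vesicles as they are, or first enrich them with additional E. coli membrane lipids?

Unequal labeling of the variants is the obvious worry, but the input lanes let me correct for it.

I am taking a machine out of the cell, though, and activity can fall when supporting molecules get left behind. Tat rebuilt from detergent does almost nothing until the glycolipid MPIase is returned, and that would make both my variants look inactive.

For that to happen, the membrane must be short of its helper. Mine will never be dissolved, so its MPIase stays put. Could the extra TatABC outrun the supply? Overproduction normally raises MPIase too, provided that the biosynthetic gene cdsA is under native control, as it is in this strain.

I'll use the vesicles as they are. I'll energise them with ATP, incubate with each precursor for 45 minutes at 37°C, digest with proteinase K, and compare the protected fractions of input.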